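Judge a green monkey by a macaque's standards, and you may find disease where there is none. Bacterial debris in the colon wall signals a leaking gut in macaques. Green monkeys have plenty even when the gut is sound, possibly because their immune cells hold on to it and tolerate it.

Cell biologists face a similar temptation when they compare DNA carriers by counting glowing cells. A carrier encoding a brighter protein seems better at getting inside, probably because more of its recipients are visible. In each case, something incidental adds to the tally, and whichever group has more of it gets singled out.

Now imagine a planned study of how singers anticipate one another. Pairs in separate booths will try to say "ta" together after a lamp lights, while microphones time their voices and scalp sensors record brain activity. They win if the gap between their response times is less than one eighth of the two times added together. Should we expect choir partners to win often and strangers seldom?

Once again, a single tally stands in for a hidden quality, and any other route to a good tally will be mistaken for it. The monkey brings its baseline, the carrier its brightness, and the singers their reflexes. People responding promptly to one signal tend to respond at nearly the same moment. Strangers who blurt out the syllable might therefore rival choir partners and appear to share their understanding.

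In button-pressing versions, this rule can hand wins to people who only react as fast as they can. Not every laboratory sees the same pattern, and voices may differ, so rehearse with some pairs racing and others coordinating. The proposed repair is to shrink the allowance smoothly for quick responses. When calculating it, replace any time t below 1.6 seconds with (exp(t) − 1)/2.5, but keep the actual gap between voices. Then tell the singers that answering quickly makes the task harder, without mentioning the equation or where it takes effect.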